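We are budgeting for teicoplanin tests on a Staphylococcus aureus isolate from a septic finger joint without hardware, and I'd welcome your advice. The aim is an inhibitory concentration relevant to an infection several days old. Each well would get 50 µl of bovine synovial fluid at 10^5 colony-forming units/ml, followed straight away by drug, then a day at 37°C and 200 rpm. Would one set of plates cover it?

Budget for a pilot and two dosing times. In shaken bovine fluid, S. aureus forms microscopic aggregates that enlarge into visible clumps, and waiting six hours typically raises the inhibitory concentration severalfold. Infected joints can harbour both sizes, whereas your drug would arrive before either.

Watch drug-free wells hourly, and size aggregates by SYTO 9 confocal imaging at 2, 6 and 9 hours and overnight. At each target size, give intact wells 50 µl of double-strength teicoplanin in the same fluid. Match loads using dispersed parallel wells, including for broth and fluid controls dosed at inoculation. Centrifuge and read 24 hours later, reporting the sizes separately if they differ.

*"How much can I trust that schedule, and what if the cultures don't cooperate?"*

Trust the times you measure with your own isolate and lot. Labs disagree, and clumps can appear within 1–2 hours. If nothing aggregates, just compare fluid with broth. If clumps come early, use them for the visible size, and restart with earlier sampling to catch the microscopic one.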